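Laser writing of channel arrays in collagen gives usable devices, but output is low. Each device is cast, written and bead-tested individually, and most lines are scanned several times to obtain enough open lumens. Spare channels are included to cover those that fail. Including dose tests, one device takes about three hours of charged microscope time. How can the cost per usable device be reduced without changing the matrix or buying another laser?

Aim first to make lines open on the first pass, because rescans, spares and repeated dose tests are all costs of unreliable writing. Time one run to see where the three hours go, then work in this order:

1. Check beam delivery. Measure power after the objective, set the correction collar, maintain the immersion and optimise dispersion compensation if fitted. A poor focus or stretched pulse sharply reduces ablation.

2. Cast in batches about 24 hours ahead and keep the gels hydrated. Channels in freshly set collagen can close as the bubbles collapse, probably because it's still too weak. If you now write straight after casting, try this first, since waiting costs no microscope time. Fix the pH, setting time and age at writing so that one calibration serves every device.

3. Spend one session mapping power against scan speed at each depth. Score by bead passage once the gas has cleared, since visible tracks may be closed, and choose the fastest reliable setting without large bubbles. Afterwards, a few test lines per batch should suffice.

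4. Cut idle time. Load four to six devices per holder, script the positions and scan only the channel paths, overshooting both gel faces by 25–50 µm to avoid blind ends.

5. Move bead testing to an ordinary fluorescence microscope. Test the first device before writing the rest.

6. Reduce spares once yield improves. Twenty open channels take about 40 attempts on average at 50% success, but only 23 at 90%.

If single passes remain unreliable, automate two or three fast ones, and consider shorter or shallower channels and off-peak rates. Judge each change by charged minutes per usable device.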